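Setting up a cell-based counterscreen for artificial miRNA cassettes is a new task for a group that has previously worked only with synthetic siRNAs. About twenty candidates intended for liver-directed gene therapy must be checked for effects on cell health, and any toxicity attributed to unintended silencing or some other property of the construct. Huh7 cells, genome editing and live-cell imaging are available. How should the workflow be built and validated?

Build the screen around live-cell growth and death measurements in Huh7, then attribute toxicity using seed mutants and cells depleted of Argonaute activity. Unlike siRNAs, cassettes can also cause harm through imprecise processing, sustained competition with endogenous miRNAs and vector burden.

1. Standardize delivery. Use the intended scaffold with a fluorescent marker in an inducible lentiviral vector, at an MOI near 0.3 and at a higher dose. Measure mature guide levels so that weak expression isn't mistaken for safety.

2. Establish controls. Include empty vector, two nontargeting cassettes, an essential-gene cassette such as PLK1, two known toxic seeds in the same scaffold and vector, and a strong U6 shRNA for pathway saturation.

3. Start editing early. Knock out AGO1, AGO2 and AGO3 together, since AGO2 loss alone can leave expressed hairpins seed-toxic even when it blocks a transfected siRNA's seed effect. That mismatch may not hold in Huh7, so check rescue with your toxic-seed cassettes rather than relying on siRNAs. Verify two clones with perfect-match and bulged reporters, and check AGO4 if repression or control toxicity persists. If clones grow poorly, use inducible T6B peptide, which blocks seed repression but spares slicing.

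4. Validate the assay. Seed about 2,000 cells per well in 96-well plates and image every four hours for five to seven days with a death dye. Require a Z′ near 0.5 or better, and set thresholds from the negative controls.

5. Screen in triplicate on three occasions, adding a two-week competition assay to catch slow effects.

6. Retest hits as seed mutants and central mismatch (C911) variants, and in the knockouts, normalizing within each line. Toxicity retained by C911 but lost with seed mutation and Argonaute removal indicates seed effects. Persistence in the knockouts argues against silencing only if the toxic-seed cassettes are rescued at the same dose and timing. Rescue by C911 suggests cleavage of the intended target or a near match, which an independent guide can distinguish. Sequence-independent toxicity with derepression of a miR-122 reporter suggests saturation, so lower expression. Toxicity persisting without the hairpin implicates the vector.

7. Profile finalists by small RNA sequencing and early RNA-seq, because shifted 5′ ends and passenger loading create unexpected seeds.

Confirm the best three to five in primary human hepatocytes with the clinical vector, since Huh7 cells model innate immune responses poorly.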